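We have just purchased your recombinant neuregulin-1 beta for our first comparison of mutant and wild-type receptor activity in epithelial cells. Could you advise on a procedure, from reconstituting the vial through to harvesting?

We suggest serum starvation followed by a short dose response. Spin the vial before opening and reconstitute according to your lot's datasheet, typically to 100 µg/mL in sterile water or PBS. Let it dissolve without vortexing, dilute to no less than 10 µg/mL in PBS with 0.1% BSA, and store single-use aliquots at -80 °C.

Seed mutant and wild-type cells in six-well plates to reach 70 to 80% confluence, with an empty-vector control if transfecting. Wash and starve overnight in 0 to 0.5% serum without EGF, insulin or pituitary extract. Four hours suits sensitive cells better.

Add prewarmed ligand at 0, 0.1, 1, 10 and 100 ng/mL for 10 minutes at 37 °C, staggering additions to keep timing equal. The untreated and low-dose wells matter most, because saturation can hide a mutant's advantage.

To harvest, place the plate on ice, rinse with cold PBS, and scrape each well into 100 to 150 µL RIPA buffer with protease and phosphatase inhibitors, including orthovanadate. After 20 minutes on ice, spin at 14,000 × g for 10 minutes at 4 °C and freeze the supernatant.

Blot about 20 µg for phosphorylated and total receptor and AKT. MCF7 cells make a good positive control, and HER3 needs a partner, usually HER2, so check that your cells express one.

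If your receptor is HER4 (ERBB4) and the mutant matches wild type, retest after prolonged deprivation, because the short assay can miss activating variants. For MCF10A, seed sparsely and harvest after eight days without EGF, keeping 10% serum and the other supplements, with and without 50 ng/mL neuregulin throughout. In other cells, choose the duration from a time course comparing wild type with a known activating variant such as S303F.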